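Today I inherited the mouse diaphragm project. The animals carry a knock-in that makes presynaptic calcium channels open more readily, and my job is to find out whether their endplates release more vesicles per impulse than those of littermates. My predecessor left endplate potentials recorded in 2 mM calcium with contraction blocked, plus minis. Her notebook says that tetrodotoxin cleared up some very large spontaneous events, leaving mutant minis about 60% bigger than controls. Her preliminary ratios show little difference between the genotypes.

I need to measure quantal size from the first peak of evoked amplitudes, lowering calcium separately for each genotype until most stimuli fail. At hyperexcitable synapses, minis can remain inflated after tetrodotoxin or calcium removal abolishes the giants, probably because some still contain several vesicles. If that explains our 60% excess, her ratios undercount mutant release by nearly 40%. Medians could be inflated too.

I'll first record the mean evoked amplitude, V, in 2 mM calcium. Then, without tetrodotoxin, I'll reduce calcium until about 80% of stimuli fail, where Poisson statistics make about 90% of successes single vesicles. Mutants will probably need less calcium than littermates, so one shared recipe won't do. Resting potential and input resistance must stay comparable between solutions.

I'll deliver around 500 stimuli to get about 100 successes, staying well above threshold so that failures aren't missed nerve impulses. Only responses at the expected latency count. The center of the first histogram peak above the failures is q. Averaging all successes would mix in double releases.

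Low-calcium quantal content is m_low = ln(trials/failures), which applies only in that solution and is unreliable if failures are scarce. For 2 mM calcium, I'll use m = V/[q(1 − V/D)], where D is reversal minus resting potential, as an approximate correction for nonlinear summation.

To check, I'll drop calcium again. Failures should rise and large responses dwindle while the first peak holds still. The mean low-calcium response, with failures as zero, divided by m_low should be near q. A larger value would suggest that vesicles aren't released independently.

The evidence for multivesicular minis is indirect and comes from flies, so I can't presume it holds in mice. A mutant first peak matching littermate minis would favor it. A persistently larger peak would suggest bigger quanta, and if it matches the mutant minis, her ordinary ratio is adequate.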